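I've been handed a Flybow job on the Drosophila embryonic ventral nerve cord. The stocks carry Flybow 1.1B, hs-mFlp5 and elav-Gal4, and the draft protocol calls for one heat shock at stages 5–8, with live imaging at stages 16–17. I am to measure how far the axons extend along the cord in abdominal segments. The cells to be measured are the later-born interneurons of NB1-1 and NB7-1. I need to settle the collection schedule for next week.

When does a lone early shock let people down? One case is a project that needs NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 or NB6-4. Those delaminate late and turn up too rarely, so I would add separate embryos shocked at stage 11. The other is a project that needs the first-born cells of early neuroblasts. Those are usually unlabeled whichever shock is used, and I would turn to DiI for them.

My targets are NB1-1 and NB7-1, which both delaminate early, and I am measuring only their later-born interneurons. So the scarce lineages are irrelevant, and losing aCC and pCC from an NB1-1 clone removes nothing from my measurements. A stage 11 group would add work without filling any gap. The draft is right as it stands.

Here is what I'll do.

1. I'll let the flies lay for an hour, then leave the eggs at 25°C for 2.5 hours after taking the plate off.
2. I'll seal the plate and give it 28 minutes in the water bath at 37°C, once.
3. I'll park the embryos at 14.5°C for 16–18 hours and bring them back to 25°C for 5.5 hours. I have no evidence that this is the best holding schedule, but it is serviceable and puts imaging on the next day.
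4. I'll mount live embryos at stages 16–17 and take stacks through the abdominal cord.
5. I'll get my bearings from the default GFP, then identify each clone by comparing its cell body positions and projections with the DiI descriptions. I won't insist on seeing the earliest neurons before accepting an identification.
6. I'll trace the interneuron axons and record their reach along the cord, along with lineage and segment.

I'm booking the bath and microscope for a single early cohort on each collection day.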